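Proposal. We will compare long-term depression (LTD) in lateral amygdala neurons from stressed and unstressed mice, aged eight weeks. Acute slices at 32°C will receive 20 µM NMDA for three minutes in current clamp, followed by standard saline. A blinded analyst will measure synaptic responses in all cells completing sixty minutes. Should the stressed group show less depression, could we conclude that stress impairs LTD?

Review. Inclusion here depends on cells recovering from a regenerative response that is ended only by clearing the bath. Where activation strengthens the action of whatever drug remains, some cells may never escape, and those left for analysis have been selected by the treatment.

NMDA remaining in these slices could keep neurons depolarized through relief of magnesium block. If stress increased that susceptibility, and the most responsive cells dropped out, the stressed group could appear to have weaker LTD without any impairment. Blinding would not correct this, so the conclusion would be premature.

My concern comes from hippocampal slices of young adult mice, where even this exposure irreversibly depolarizes some neurons after plain washout, probably by that route. Whether amygdala neurons do likewise needs checking. Please pilot the hippocampal remedy, in which 100 µM APV, an NMDA receptor antagonist, arrives just as NMDA delivery ends and stays for five minutes. The saline should contain 1.3 mM magnesium and 1 mM ascorbate throughout. LTD persists under these conditions in CA1, and you should confirm that it does here. Count failures to repolarize with and without the chase in both groups of mice, include APV-only controls, and compare LTD under conditions in which nearly all cells recover.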